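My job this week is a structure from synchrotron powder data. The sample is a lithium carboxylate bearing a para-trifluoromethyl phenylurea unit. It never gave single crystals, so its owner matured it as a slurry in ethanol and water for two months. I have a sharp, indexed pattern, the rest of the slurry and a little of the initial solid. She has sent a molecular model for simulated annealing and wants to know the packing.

Annealing will place whatever molecule I supply, so I need to know what is actually in that slurry. A basic salt with NH para to CF₃ can end up with COOH there after weeks in watery ethanol. I know of little evidence on how readily this happens. Still, a rotating rigid group with large displacement parameters could absorb the ten-electron error, particularly with overlapping reflections.

Mass spectrometry therefore comes first. I will separate the liquor, wash some powder, and compare both with the initial solid by high-resolution negative electrospray. An anion lighter by 23.998 Da would signal conversion.

Then I will locate the molecule, leave off the substituent's outer atoms and calculate a difference Fourier map. Two lobes about 123° apart around a planar carbon would favour carboxyl, while three lobes or an annulus would favour CF₃. Powder maps can be blurry, so the washed solid's mass gets the most weight.

If it has converted, I will rebuild the model, reconsider the lithium count and tell her it is a different compound. Disordered fluorines go in only with evidence that fluorine remains.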